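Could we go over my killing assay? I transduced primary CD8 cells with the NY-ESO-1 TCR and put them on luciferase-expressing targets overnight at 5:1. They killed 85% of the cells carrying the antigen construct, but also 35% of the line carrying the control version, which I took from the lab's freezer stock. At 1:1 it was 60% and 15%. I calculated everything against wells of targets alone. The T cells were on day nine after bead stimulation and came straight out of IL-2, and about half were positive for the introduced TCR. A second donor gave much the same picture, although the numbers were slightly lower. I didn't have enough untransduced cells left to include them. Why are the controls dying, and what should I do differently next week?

My best bet is background killing by highly activated T cells, which is common overnight and straight out of IL-2. Your 60% versus 15% at 1:1 suggests good specific killing on top. In order, I'd consider these causes:

- Nonspecific killing or alloreactivity would show up with untransduced cells too. Remove the beads and rest the cells for 24 to 48 hours in little or no IL-2.
- The controls may present antigen, since some A2-positive lines, including A375, express NY-ESO-1. Only transduced cells would kill them, and class I blockade should reduce it. Switch to an antigen-negative line if so. TCR cross-reactivity or mispairing can look similar.
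- The freezer stock may be unhealthy or mislabelled. Confirm its construct, test for mycoplasma, and passage it alongside the antigen line.

Next week, reserve untransduced cells from each donor first and expand them identically. Run both effectors against both targets in triplicate at 3:1, 1:1, 0.3:1 and 0.1:1, with 10,000 targets per well and matched total T cell numbers. Include targets alone, detergent lysis and peptide-pulsed controls.

Calculate killing against untransduced wells at the same ratio, because targets alone keep growing and slowed growth reads as death. Save supernatants for interferon gamma to help confirm recognition, and shorten the assay to six hours if background persists.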